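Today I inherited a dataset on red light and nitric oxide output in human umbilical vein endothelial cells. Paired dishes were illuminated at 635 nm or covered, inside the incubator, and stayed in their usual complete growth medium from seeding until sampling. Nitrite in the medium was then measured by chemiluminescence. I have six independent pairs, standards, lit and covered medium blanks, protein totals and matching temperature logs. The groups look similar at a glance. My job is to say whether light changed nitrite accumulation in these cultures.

What catches my eye is that the cells never left their growth medium. A flat red-light result would worry me if they had been washed into clear saline for a fluorescence assay. There, omitting fuel can erase a rise seen with pyruvate, and succinate can reverse it, so I would retest with 8 mM pyruvate. Here nobody removed or exchanged any fuel, and the question concerns the very medium they used. I can proceed with a normal paired analysis.

I'll convert the signals to concentrations using the standards, subtract the matching medium blank, multiply by the medium volume and divide by total protein. Next I'll calculate exposed minus sham for each pair, plot all six differences, and report their mean with a 95% confidence interval.

If that interval includes zero, I'll write that no change was detected and state how large an effect remains plausible. I won't request a substrate comparison. My conclusion will cover nitrite accumulation in this medium at this dose and sampling time.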